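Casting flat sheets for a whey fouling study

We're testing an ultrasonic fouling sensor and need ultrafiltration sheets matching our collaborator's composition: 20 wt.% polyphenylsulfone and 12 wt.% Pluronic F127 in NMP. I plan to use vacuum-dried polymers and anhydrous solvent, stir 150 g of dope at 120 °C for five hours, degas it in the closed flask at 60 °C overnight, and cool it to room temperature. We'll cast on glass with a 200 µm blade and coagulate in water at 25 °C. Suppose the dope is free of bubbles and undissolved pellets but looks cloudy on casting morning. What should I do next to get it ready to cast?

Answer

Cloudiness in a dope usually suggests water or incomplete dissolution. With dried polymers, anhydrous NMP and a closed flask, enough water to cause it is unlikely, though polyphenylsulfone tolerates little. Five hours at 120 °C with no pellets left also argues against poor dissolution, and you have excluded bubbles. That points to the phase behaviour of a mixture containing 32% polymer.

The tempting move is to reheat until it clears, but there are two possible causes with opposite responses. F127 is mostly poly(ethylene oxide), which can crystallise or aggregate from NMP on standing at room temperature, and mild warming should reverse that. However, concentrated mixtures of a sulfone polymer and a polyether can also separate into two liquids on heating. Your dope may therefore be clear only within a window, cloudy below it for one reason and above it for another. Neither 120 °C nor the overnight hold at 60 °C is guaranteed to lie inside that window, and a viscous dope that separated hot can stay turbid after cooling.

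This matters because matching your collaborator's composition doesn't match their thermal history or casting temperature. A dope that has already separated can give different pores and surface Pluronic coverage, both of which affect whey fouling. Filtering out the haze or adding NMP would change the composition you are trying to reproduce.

So which side of the window is room temperature on? If the dope is already too warm there, every warming trial will fail, and the composition alone doesn't tell me. The answer comes from limited experimental evidence and couldn't be reasoned out: at 20 wt.% polyphenylsulfone and 10–15 wt.% F127, the mixture tends to be two-phase from room temperature upwards. Chilling homogenises it, and it separates again slowly enough to cast.

Gently remix any layers, then chill the sealed flask to about −16 °C. No hold time is established, so try overnight, and don't discard it if it gels. Let it return to 20–25 °C, still sealed and without heating. Polymer grades may differ, so check that it is clear and flows smoothly, then cast promptly on room-temperature glass.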